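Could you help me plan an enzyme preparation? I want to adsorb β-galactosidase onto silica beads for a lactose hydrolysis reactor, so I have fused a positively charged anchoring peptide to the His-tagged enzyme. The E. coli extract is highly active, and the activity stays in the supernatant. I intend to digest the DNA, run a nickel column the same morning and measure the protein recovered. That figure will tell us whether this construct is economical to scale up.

A same-morning yield could make a well-expressed enzyme look uneconomical. Soluble proteins with cationic peptides often slip through nickel columns, possibly because the tag is inaccessible, and DNA digestion may not prevent this. Host proteins in the eluate would also count toward your protein reading, misleading you about how much enzyme you have.

Prepare the lysate in 40 mM Tris pH 8.0 with 500 mM NaCl and EDTA-free protease inhibitors, and divide it equally. Take one half through your intended procedure.

The other half gets the step that matters most. While the debris is still present, add one part 2% sarkosyl, made in lysis buffer, to nine parts lysate. Keep this 0.2% mixture turning gently at room temperature for 15–18 hours.

Next morning, centrifuge for 45 minutes at 15,000 × g and 4°C. Filter at 0.45 µm and then 0.22 µm, load the column, and wash with Tris and salt buffer. Elute with a linear gradient ending in that buffer plus 500 mM imidazole and 0.2% sarkosyl. Dialyze into a detergent-free buffer, for example 166 mM sodium bicarbonate pH 8.0, with or without 333 mM NaCl.

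Use a Western blot to see how much enzyme each half lost in the flow-through and wash. Base your costing on total eluted protein multiplied by the target's fractional purity from a stained gel.

This mild detergent can leave β-galactosidase folded and active, but it slightly alters conformation while present. Measure activity per mole, aggregation by dynamic light scattering and bead binding only after dialysis. If the enzyme is clipped, try less time or a lower temperature, recognizing that neither is validated.

The method rests on a small range of proteins and has not been compared directly with nuclease treatment, so let your own split preparation decide which route you scale up.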